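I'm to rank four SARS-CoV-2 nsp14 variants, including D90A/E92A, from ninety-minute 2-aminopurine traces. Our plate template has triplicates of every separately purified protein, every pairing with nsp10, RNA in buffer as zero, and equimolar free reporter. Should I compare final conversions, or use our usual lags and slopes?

An active-site mutant in a long run makes me ask whether anything is being presumed inactive. A baseline that quietly makes product drags down every value measured against it. D90A/E92A could do that, since it can rise slowly with nsp10, although other labs see nothing by FRET or gel. Each preparation needs checking.

But our zero contains no enzyme, and the template already measures this mutant like any other, alone and with its partner. Nothing rests on its being dead.

I'll run the template unchanged. Final conversions let slow enzymes catch up, so I'll use the usual lags and subsequent slopes per unit enzyme, and put D90A/E92A wherever its measurements place it.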